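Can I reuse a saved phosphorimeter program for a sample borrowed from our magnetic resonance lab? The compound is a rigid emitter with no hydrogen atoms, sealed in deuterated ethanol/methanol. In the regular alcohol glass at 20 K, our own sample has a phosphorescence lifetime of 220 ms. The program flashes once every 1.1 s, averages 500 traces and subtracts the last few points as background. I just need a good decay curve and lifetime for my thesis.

Lengthen both the recording window and the flash interval first, then fit the lifetime afresh. Your triplet disappears at about 4.5 s⁻¹, slowly enough for weak deactivation by the solvent to count. Deuterating the glass can cut roughly 1 s⁻¹ from that, even for an emitter without hydrogens. This changes the population decay, so optical detection sees it just as EPR does.

Plan around 1.4 × 220 ms, or about 310 ms. At that lifetime, nearly 3% of the emission remains after 1.1 s. Your program would subtract real signal as background and pull the fitted lifetime downward.

Record at least five expected lifetimes, for which 2 s is ample, and flash every 3 s. That easily satisfies f ≤ 1/[τ ln(1/r)] for a surviving fraction r of 0.01. Let the baseline float in the fit, then check that flashing every 6 s gives the same lifetime and intensity per flash.

The factor of 1.4 is only loosely grounded and may not suit alcohols. To test for an isotope effect, prepare both solvents identically and compare 1/τ. In your thesis, label each lifetime with its glass and isotopic composition.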